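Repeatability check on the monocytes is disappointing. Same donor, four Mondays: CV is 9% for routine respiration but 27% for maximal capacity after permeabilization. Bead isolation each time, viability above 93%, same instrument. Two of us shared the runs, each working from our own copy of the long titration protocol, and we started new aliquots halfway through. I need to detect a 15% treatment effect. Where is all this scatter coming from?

Most likely it comes from the titrations, since a 9% routine CV suggests that isolation, counting and the instrument are reasonably consistent. First, label the four results by operator and aliquot, and compare both protocol copies line by line.

1. You may be titrating differently. Uncoupler steps, waiting times and plateau selection all shift the maximum. If either copy adds octanoylcarnitine after uncoupling, read the maximum before it, since it can lower uncoupled flux in PBMCs and possibly in purified monocytes. Agree on one protocol with a stopping rule, and have one person reanalyse all four traces.
2. The aliquots may differ, particularly digitonin or uncoupler. Compare old and new in parallel chambers if any remain, retitrate digitonin, and prepare enough for the whole study.
3. The cells may be fading during the long protocol. Check whether slower runs gave lower maxima, and test with 10 µM cytochrome c. A rise above roughly 10 to 15% suggests outer membrane damage.

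Next, split one isolation and each run duplicates with the same reagents. If you agree closely, suspect aliquots or weekly variation. If even your own duplicates scatter, shorten the protocol to digitonin, pyruvate and malate, ADP, cytochrome c, succinate, uncoupler and inhibitors.

Four runs give only a rough CV, but at 27%, detecting 15% needs about 50 pairs (80% power, 5% significance), versus about ten at 10%. If treatment is in vitro, run treated and control cells side by side so weekly variation largely cancels.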